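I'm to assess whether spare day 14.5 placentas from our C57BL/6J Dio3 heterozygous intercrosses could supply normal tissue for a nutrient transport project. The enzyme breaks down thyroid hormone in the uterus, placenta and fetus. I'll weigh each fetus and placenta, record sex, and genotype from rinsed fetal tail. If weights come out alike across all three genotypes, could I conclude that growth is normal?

Maternal tissue contaminating the genotypes is the obvious fear, but I'm typing rinsed tails rather than placentas. The harder problem is that I'd be defining normal using only members of one exposed group. If something moves them all together, they'll agree beautifully and all be off.

I remember this from antiviral coatings. Bare steel can itself cut virus recovery during long wet contact, so coated and bare pieces may match while both are active. It takes an inert plastic surface to reveal that.

My wild types are the steel: each has a mother short of one Dio3 copy and develops among mutants. Equal weights would tell me only that fetal genotype adds no detectable difference within those pregnancies. I could end up handing over abnormal tissue as normal.

For this cross, that risk is real. Around this age, even its wild-type fetuses tend to be light with heavy placentas, and some have palate or heart defects. Hormone exposure may be why, though that isn't established.

So I'll request wild-type × wild-type matings from our colony, run concurrently with breeders of the same age and parity. Besides comparing siblings, I'll compare the two wild-type groups, with dams as replicates. Unless they agree within a narrow confidence interval, the transport project gets its placentas from wild-type parents.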